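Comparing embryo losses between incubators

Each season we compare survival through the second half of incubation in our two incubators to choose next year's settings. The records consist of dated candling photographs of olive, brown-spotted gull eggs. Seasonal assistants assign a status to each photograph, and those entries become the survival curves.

The air-cell border stays crisp in living eggs and blurs after death.

1. Score blunt-end borders as sharp (alive), blurred (not alive) or unreadable. Never require vessels, because spotting hides them and false deaths distort the curves.
2. Use hatched eggs to establish when borders sharpen, because earlier blur is inconclusive.
3. Exclude eggs that never developed, because infertile eggs also lack sharp borders.
4. Check assistants blind against known outcomes before comparing incubators, because the cue's support comes from ibis alone.
5. Have an expert recandle before disposal, because scorers make errors.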